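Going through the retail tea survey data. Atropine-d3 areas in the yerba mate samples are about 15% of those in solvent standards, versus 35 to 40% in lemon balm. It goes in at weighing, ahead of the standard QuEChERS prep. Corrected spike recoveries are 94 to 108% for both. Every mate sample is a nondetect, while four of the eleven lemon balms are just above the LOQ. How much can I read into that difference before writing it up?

Very little as it stands. Your internal standard signal is about 2.5 times lower in mate, so with similar noise its detection and quantification limits will be about 2.5 times higher. Levels just above the lemon balm LOQ could therefore go undetected in mate. The good corrected recoveries show that atropine-d3 compensates at your spike level, but it cannot restore lost sensitivity.

Before writing up, I would do three things:

1. Spike several different mates before extraction at the level found in the lemon balms, and at three times that. If the lower spikes consistently pass your identification criteria, the nondetects are meaningful. Otherwise, raise the mate limits.

2. Confirm the four positives by retention time and ion ratio, and check procedural blanks containing the internal standard, since slight contamination matters near the LOQ.

3. If you need equal limits, compare raw areas from mate spiked before and after extraction with a solvent standard. Suppression is likeliest to explain the gap and calls for cation exchange cleanup. If your prep uses water and citrate salts, both teas may also lose atropine, probably because it stays protonated in the aqueous layer. For extraction loss, try shaking the dry powder for 30 minutes in acetonitrile alone, or use a more alkaline partition. Check either on a positive lemon balm, since spikes can extract more easily than native atropine.

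Without further work, report limits separately for each matrix and compare only above the higher one, where your four positives will probably drop out. You could write: "Atropine was quantified in four of eleven lemon balm samples and was not detected in mate, although lower sensitivity in mate prevents comparison at these concentrations."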